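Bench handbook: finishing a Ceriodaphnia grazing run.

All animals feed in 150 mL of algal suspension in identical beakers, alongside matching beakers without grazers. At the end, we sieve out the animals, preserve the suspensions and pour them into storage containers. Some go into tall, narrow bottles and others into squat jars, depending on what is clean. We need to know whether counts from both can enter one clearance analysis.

Analyse them together as usual. A higher ratio of water depth to diameter lowers clearance by affecting cladocerans while they swim and feed. These animals fed in identical beakers and never entered the storage containers.

1. Mix each sample thoroughly before counting, because preserved cells settle.
2. Obtain control density Cc and grazed density Cg, so that background algal change is accounted for.
3. Compute V × ln(Cc/Cg)/(Nt) for N animals feeding for time t. Use 150 mL for V, since that is the volume they grazed.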